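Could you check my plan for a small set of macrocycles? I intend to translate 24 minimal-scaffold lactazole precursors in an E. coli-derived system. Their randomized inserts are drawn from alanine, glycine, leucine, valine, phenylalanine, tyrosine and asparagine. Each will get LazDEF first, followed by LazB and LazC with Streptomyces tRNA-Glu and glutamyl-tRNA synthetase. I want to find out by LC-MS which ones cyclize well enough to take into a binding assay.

Your inserts sit in the minimal scaffold and contain no serine or threonine, so your two-step treatment suits them. That schedule efficiently matures most randomized precursors of this type.

Staging causes trouble with wild-type LazA, where installing the azoles first leads to macrocycles with one dehydration too many or too few. That substrate needs all five enzymes, the tRNA and the synthetase together from the outset. Inserts containing serine or threonine can also give mixtures, though the evidence there goes no further than one sequence. Yours offer the dehydratase no additional sites.

Calculate the expected macrocycle and linear intermediate masses for each precursor. Translate each separately, incubate with LazDEF, and then add LazB, LazC, the tRNA and the synthetase to the same tube, since LazF is still needed to complete dehydration. Extract ion chromatograms at the calculated masses and look for a strong macrocycle peak with little linear material remaining.

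Go ahead in two steps as planned, and take the precursors that cyclize cleanly into your binding assay.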